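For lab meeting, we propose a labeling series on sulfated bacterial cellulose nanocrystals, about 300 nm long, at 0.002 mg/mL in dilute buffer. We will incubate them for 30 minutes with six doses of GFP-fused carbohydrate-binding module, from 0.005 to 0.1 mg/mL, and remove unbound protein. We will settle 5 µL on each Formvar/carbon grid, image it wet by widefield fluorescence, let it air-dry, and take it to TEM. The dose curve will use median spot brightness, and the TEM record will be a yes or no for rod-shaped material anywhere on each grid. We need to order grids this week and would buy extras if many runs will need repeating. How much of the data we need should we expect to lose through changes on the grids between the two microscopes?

Let's consider what we still need from a grid once it leaves the fluorescence microscope. The brightness measurements are already saved, so later drying, bleaching or denaturation of GFP cannot alter the dose curve. All that must survive is some recognizable rod-shaped material.

As the drop dries, the meniscus can move crystals, bundle them or sweep them toward the edge. That would matter if we were matching individual spots to individual rods, but a rod anywhere on the grid counts. There is also no blotting or rinsing between microscopes to carry material away, and crystalline cellulose keeps its shape on air-drying.

Could too few remain over open squares? We deposit 0.005 mL × 0.002 mg/mL = 0.00001 mg, or 10 ng, before any cleanup losses. Assuming a 20 by 10 nm cross-section, a rod occupies 300 × 20 × 10 = 60,000 nm³ and weighs 6 × 10⁻¹⁷ cm³ × 1.6 g/cm³, or about 10⁻¹⁶ g. That gives 10⁻⁸ g ÷ 10⁻¹⁶ g, or roughly a hundred million rods. Even heavy losses to the bars and rim should leave plenty.

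Could residue hide or imitate them? The buffer is dilute and unbound protein has been removed, so deposits are unlikely to obscure a whole grid, and we have an expected length to help distinguish rods from salt. Unstained cellulose is faint and beam-sensitive, but we need no fine detail, and bundles count too.

Finally, wet handling or drying might tear some Formvar squares. We need only a few intact ones, so it would take something like a dropped grid or wholesale film failure to cost us a TEM answer, and even then we would keep its fluorescence result.

We should expect to lose none of the brightness data and few, if any, of the TEM calls. The first follows from the order of measurement, and the second is very likely. We can run the series as proposed and place the normal grid order.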